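When two mechanisms can deliver one result, damage to either may leave the result looking untouched. I have been reading about two examples.

Lamins assemble into a mesh lining the nucleus, so presence at the nuclear rim is taken as a sign of assembly. But many also carry a lipid anchor, which can hold a poorly assembling mutant in just the right place. Removing the anchor exposes the defect.

In fly memory neurons, several days of expressing the sodium channel NaChBac can nearly abolish spiking while axonal calcium signals look normal. Slow voltage changes probably let calcium in without spikes. In both cases, the measurement is indifferent to what produced it.

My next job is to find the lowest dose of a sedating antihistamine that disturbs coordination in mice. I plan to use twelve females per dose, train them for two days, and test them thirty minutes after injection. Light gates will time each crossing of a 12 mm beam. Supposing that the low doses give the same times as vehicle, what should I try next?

My gates would also register an outcome without its means, and a substitute could keep that outcome steady. Prompt arrival is my rim signal or calcium response, walking is my assembly or spiking, and the substitute would be hauling along on the belly. I could call an impairing dose harmless and set the threshold too high. I can't remove crawling as one removes an anchor, so I must observe walking directly, as one counts spikes.

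Mildly uncoordinated mice can sometimes crawl about as fast as others walk. Labs disagree on this, and for a drug it is only my suspicion, so I'll compare crawled and walked times on the same beam. I'll film three trials each at 12, 10, 8 and 6 mm, since an effect might emerge only midway or only at the narrowest. Blind to dose, I'll label every trial walk, crawl or fail, and only then compare the fraction walked, times and slips at each diameter.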